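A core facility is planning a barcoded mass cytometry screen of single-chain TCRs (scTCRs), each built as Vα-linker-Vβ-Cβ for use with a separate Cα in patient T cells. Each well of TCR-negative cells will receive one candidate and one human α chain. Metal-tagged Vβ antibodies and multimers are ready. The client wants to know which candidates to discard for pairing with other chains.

Add wells containing a nonparental, full-length β from another Vβ family, with and without Cα, and base rejection on mispairing that persists there. Whatever the detector, an α with no alternative partner rescues these scTCRs readily, whereas engineered T cells contain both competitors.

With Cα present, Vβ also counts correct receptors. Therefore include a CDR3α mutant of each candidate that expresses but cannot bind, and add its intact parental α. Multimer signal above the mutant-plus-Cα control reveals Vα replacement. This approach has had little testing, so verify the finalists in primary T cells.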